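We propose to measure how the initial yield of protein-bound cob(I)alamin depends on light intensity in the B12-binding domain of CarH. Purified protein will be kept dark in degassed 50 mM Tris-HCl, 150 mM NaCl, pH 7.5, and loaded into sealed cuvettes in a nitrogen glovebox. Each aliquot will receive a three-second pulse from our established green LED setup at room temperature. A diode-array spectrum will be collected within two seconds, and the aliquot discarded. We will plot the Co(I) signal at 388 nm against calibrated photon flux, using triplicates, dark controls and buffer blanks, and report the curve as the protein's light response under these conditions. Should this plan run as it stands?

My first concern is whether absorbance at 388 nm really reports Co(I). Cob(I)alamin has a strong, sharp band there, but the dark adenosyl form and the Co(II) and Co(III) products also absorb in that region. Since the diode array records the whole spectrum, a light-minus-dark difference should separate a true Co(I) peak from a general shift in absorbance or from scattering. That needs no extra experiment.

Could the spectrometer create the product itself? Its white probe beam can photolyse CarH, but a single brief acquisition should contribute little, and the dark controls receive the same exposure. Discarding each aliquot also prevents the dose from accumulating.

Next I wonder whether Co(I) could form and vanish unseen. Oxygen would remove it quickly, but degassed buffer, glovebox loading and sealed cuvettes make that risk small. Anaerobic conversion to Co(II) remains possible, and I cannot be sure of its rate in this protein. However, the reading comes within about five seconds of the start of illumination, and appreciable loss should show up as Co(II) character in the same spectra. I see no strong reason to expect Tris or chloride to consume the product on that timescale.

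Could intensity distort the curve in another way? A bright pulse may exhaust the dark state and produce a plateau, but that is part of the response to a fixed pulse. Co(I) absorbs green light relatively weakly, and an LED is unlikely to drive multiphoton chemistry or much heating in three seconds. The claim is also limited to these conditions, so it does not depend on extracting an intrinsic quantum yield.

I am fairly confident the plan can run as it stands. I would keep the delay before acquisition the same for every aliquot and expect a signal that rises with flux and may level off.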